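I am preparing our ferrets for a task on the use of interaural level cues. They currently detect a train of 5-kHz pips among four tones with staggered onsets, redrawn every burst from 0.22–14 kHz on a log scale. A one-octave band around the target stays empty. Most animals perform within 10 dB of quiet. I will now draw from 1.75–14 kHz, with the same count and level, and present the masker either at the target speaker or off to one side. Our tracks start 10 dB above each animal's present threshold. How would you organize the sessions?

Raise your starting levels and track limits to allow for co-located thresholds about 20 dB higher, staying within safe, undistorted output. Otherwise the animals may begin below threshold and appear to have forgotten the task.

Your usable range shrinks from five octaves to two, so density predicts just 10 log10(5/2), or 4 dB. However, good performance with widely scattered tones depends on the pips standing out as a separate sound. Keeping every masker tone within a three-octave range around them can remove that advantage despite the empty band. The exact mechanism is unsettled, and 20 dB is a planning value from limited human evidence, so check it in your ferrets as follows.

1. Remeasure quiet thresholds and express all results relative to them. Your best performers have the most room to worsen, and any heavily masked animal may change little, so the group may become more uniform.

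2. Measure a reference threshold with four tones placed within a third of an octave of 5 kHz, using your normal level and timing. Treat it as each animal's expected co-located threshold for the new range, and reset the tracks to start above it.

3. Interleave the old and new ranges in every animal, so that continued learning does not distort the comparison.

4. Add a condition that matches tones per octave. Ten tones over the old five usable octaves match four over the new two. This helps distinguish an effect of bandwidth from one of density.

5. Run both speaker arrangements with both ranges, and subtract separated from co-located threshold within each range.

6. Inspect each animal before interpreting a small release. A ferret only 5 dB above quiet has only about 5 dB to gain. The new range should leave more room, but a high-frequency masker can mask strongly and still yield little benefit from separation.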